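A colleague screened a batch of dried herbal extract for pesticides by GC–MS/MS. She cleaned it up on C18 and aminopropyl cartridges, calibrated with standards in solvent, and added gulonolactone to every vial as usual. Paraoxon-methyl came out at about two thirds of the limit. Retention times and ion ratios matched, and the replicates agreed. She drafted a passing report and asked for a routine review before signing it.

The detail that matters is paraoxon-methyl measured against solvent standards with gulonolactone present. Oxons are expected to read high in matrix, but this one and fenchlorphos oxon can read about half their true level in herbal extracts, even with protectant in every vial. The protectant and matrix together may cause the loss, while helping analytes such as deltamethrin. Identity and precision checks do not reveal it.

Provisionally doubled, her result exceeds the limit, so she should hold the batch. The evidence covers one matrix and the mechanism is unproven, so she needs her own measurement.

She should run solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) at equivalent levels bracketing the limit, in triplicate, with and without protectant, subtracting unspiked responses. Low B/A implicates calibration or protectant, whereas low C/B implicates preparation. She needs C/A of 70–120% and RSD of at most 20%. Failing that, she should try protectant-free injection, matrix-matched calibration or standard addition, verify the remedy with an independent spike at the limit, and requantify.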